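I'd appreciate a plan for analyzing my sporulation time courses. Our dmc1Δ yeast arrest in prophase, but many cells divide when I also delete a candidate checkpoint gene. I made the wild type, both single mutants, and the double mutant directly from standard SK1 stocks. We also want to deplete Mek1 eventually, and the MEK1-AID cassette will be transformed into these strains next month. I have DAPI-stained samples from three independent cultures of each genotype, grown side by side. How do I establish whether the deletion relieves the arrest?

You can use the standard comparison of your four genotypes. Extra controls would be needed if the cells already carried the degron, because a tag can lower a protein without induction, and reduced Mek1 could let dmc1Δ cells divide while barely changing division in the wild type. Your cassette has not gone in yet, so these samples contain native Mek1.

1. Code the slides so that you score without knowing the genotype. Count about 200 cells per sample, classifying them as having one, two, or more than two nuclei. Record fragmented nuclei separately.

2. For each culture and time point, divide the number of cells with at least two distinct nuclei by the total scored. Plot each culture's curve.

3. Confirm that the wild type divided efficiently and that dmc1Δ stayed arrested. Examine the candidate single mutant for any change in the timing or extent of division.

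4. Choose a late time point based on when the wild type reaches its plateau. Subtract the mean divided fraction of dmc1Δ from that of the double mutant. This is the effect of the deletion.

5. Treat cultures as the replicates. The standard error of the difference is the square root of (s1²/3 + s2²/3), where s1 and s2 are the standard deviations among cultures of the two genotypes. Use it to calculate a Welch 95% confidence interval.

6. Put an intact copy of the candidate gene back into the double mutant. The arrest should return if the deletion is responsible.

If the difference is clearly positive and complementation reverses it, report that the deletion relieves the dmc1Δ arrest. Nuclear counts alone will not tell you whether the DNA breaks were repaired, so keep the claim to progression through division. You can start scoring the samples you have today.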